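# A clean SNP call can hide a lost segment in oilseed rape

In doubled haploid oilseed rape, an array SNP can segregate 1:1 and locate a QTL accurately even though one parent lacks the segment it is assigned to. This can happen where a duplicated A-subgenome segment replaces its C homoeologue. Neighbouring markers fail, but missing-data filters discard that warning, so you risk comparing alleles of genes that one parent has lost. The probe probably reads the A copy as the other allele, although this is not established and it could instead read a linked sequence outside the deletion.

Before pursuing candidate genes, follow these steps. They are workable under either explanation, though not shown to outperform alternatives.

1. **Score presence or absence.** In unfiltered calls, look for neighbouring markers failing together in one parent and about half the lines. Classify each line by that block, even if a few markers inside it call cleanly. Compare the trait between the groups.

2. **Check for loss.** In both parents, Sanger sequence an amplicon inside the block, away from cleanly calling probes, using primers that bind both subgenomes. The intact parent must show double peaks at several subgenome-distinguishing bases; otherwise, redesign the primers. If the other parent shows only one subgenome, this supports loss without explaining the clean call, so test for duplication next. If it shows double peaks, let read depth decide, because a duplicated A copy can carry some C-type bases.

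3. **Compare read depths.** Map long reads from the affected parent, at about tenfold coverage, to the intact parent's assembly, excluding secondary alignments. Divide regional depth by the chromosome average. A replacement gives about zero over the lost segment and two over its homoeologue. Unaffected segments give about one.

4. **Confirm the borders.** Use subgenome-specific 15-mers to locate where reads switch subgenome, then amplify and sequence both junctions. Validate any junction genotyping assay on known heterozygotes, because it may not distinguish them from homozygotes.

This behaviour is known for one A05-for-C05 replacement in homozygous oilseed rape on the 60K array. Related lines with the same failed markers may have different borders. How often it occurs, whether it extends to other loci, species or platforms, and whether failed-marker scoring works in heterozygotes are not established.

If failures are scattered across the genome in poor DNA samples, filter or regenotype as usual. When neighbouring markers call normally and both homoeologues have normal depth in both parents, compare alleles. When a copy is missing, genotype the segment as present or absent, and consider both lost and duplicated genes as candidates.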